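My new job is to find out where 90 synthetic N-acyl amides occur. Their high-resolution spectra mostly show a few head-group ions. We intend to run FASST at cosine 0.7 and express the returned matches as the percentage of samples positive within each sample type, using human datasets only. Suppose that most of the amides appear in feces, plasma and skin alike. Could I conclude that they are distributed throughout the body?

The obvious objection is that repositories hold unequal numbers of each sample type, but percentages within each type already allow for that.

I'm less comfortable that "positive" would be decided on an abbreviated version of each measurement. Abbreviation makes a huge collection searchable, but it probably also removes the features that would tell near neighbours apart. Unrelated things then pass as the same.

FASST compares simplified spectra, and my queries offer little beyond their head groups. A skin compound sharing those ions could score well even though its full spectrum has many peaks that mine lacks. One such hit makes a sample positive. Prevalence would be inflated, and an amide confined to the gut could seem to be everywhere. That result alone wouldn't support the conclusion, even with a dozen good mirror plots beside it.

I must treat the whole output as candidates and score each against its raw spectrum. That means retrieving scans by universal spectrum identifier and leaving out any that are unavailable. I'll pair unfiltered peaks one-to-one within 0.02 Da, using the pairs in the cosine's numerator and every peak in its denominator. My starting rule will be a raw cosine above 0.7 and three or more matched ions, with two-ion spectra reviewed by hand. Since amides may lose very different shares of their hits, I'll record survival separately for each, and calculate the percentages for feces, plasma and skin from the survivors.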